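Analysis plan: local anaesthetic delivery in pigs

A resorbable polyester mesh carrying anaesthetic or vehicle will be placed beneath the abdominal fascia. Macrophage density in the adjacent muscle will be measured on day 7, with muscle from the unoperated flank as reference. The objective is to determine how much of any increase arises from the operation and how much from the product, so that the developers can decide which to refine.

Groups. A third group of about five pigs will undergo identical dissection and closure without mesh. Equal increases in the two mesh groups could not be assigned to surgery, as both receive an implant and the reference flank receives neither intervention. In rats, a buffer-soaked collagen sponge beside the spine recruits additional macrophages to nearby neural tissue, where they might serve resorption or repair. The added group will test whether this mesh also produces an excess.

Measurement. A blinded reader will count macrophages per tissue area in evenly spaced sections, using an antibody validated in pig. The animal will be the unit of analysis. Injury markers will be analysed separately and will not be used to assign the macrophages a cause.

Contrasts. We will estimate vehicle mesh minus surgery alone, and anaesthetic mesh minus vehicle mesh, with confidence intervals.

Decision. If the first contrast shows no clear excess, we will report no implant effect detected at day 7 at this sample size. A clear excess will be attributed to mesh plus vehicle and referred to the formulation team.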